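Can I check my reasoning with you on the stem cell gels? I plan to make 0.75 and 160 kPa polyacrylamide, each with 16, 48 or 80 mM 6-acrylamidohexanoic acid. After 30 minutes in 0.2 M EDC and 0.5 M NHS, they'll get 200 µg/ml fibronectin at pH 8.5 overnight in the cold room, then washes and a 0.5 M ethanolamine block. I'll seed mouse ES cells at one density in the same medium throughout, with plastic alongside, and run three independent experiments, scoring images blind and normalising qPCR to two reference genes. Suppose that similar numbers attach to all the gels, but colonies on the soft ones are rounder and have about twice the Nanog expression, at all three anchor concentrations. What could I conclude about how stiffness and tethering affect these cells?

You're varying two things separately. The gel formulation sets stiffness over roughly a 200-fold range, while the aminohexanoic acid derivative supplies the carboxyl groups that anchor fibronectin. More anchors should mean more attachment points per molecule and tighter tethering.

I did wonder whether the soft gels might just carry less fibronectin, since poorly adherent ES cells also round up. For that to explain the result, the cells would have to be sensitive to coating differences in this range. Then a fivefold change in anchors ought to shift morphology or Nanog, or narrow the gap between soft and stiff, and it does neither. If the anchors make no difference because the coating is already ample, as is likely with 200 µg/ml overnight, a shortage of ligand is again a poor explanation. Similar attachment on all six gels points the same way, so I wouldn't attribute this to coating amount.

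Seeding density and medium are shared, and the blind scoring and independent repeats make a consistent twofold difference credible. Rounder colonies with more Nanog fit a more naive state, although Nanog alone doesn't measure functional self-renewal.

You could conclude that stiffness is the main influence on both readouts here. Soft gels promote round colonies and higher Nanog expression, while changing anchor density from 16 to 80 mM, your means of varying tethering, has no detectable effect on that response.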